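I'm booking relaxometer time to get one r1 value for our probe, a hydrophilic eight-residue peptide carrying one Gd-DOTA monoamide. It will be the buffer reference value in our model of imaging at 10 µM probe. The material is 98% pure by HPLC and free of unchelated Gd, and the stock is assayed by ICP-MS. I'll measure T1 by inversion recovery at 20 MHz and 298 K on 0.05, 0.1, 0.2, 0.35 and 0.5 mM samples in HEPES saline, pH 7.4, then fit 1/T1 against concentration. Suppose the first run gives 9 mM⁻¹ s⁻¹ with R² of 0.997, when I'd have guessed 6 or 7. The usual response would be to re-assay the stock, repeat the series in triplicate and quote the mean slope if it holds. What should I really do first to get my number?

Could the stock explain it? To turn a true 6 or 7 into 9, I'd need about 30 to 50% more Gd than I think I have, against a typical ICP-MS error of a few percent. Free Gd is excluded, and a 2% impurity, if it carried a similar share of the metal, would need a relaxivity above 100 mM⁻¹ s⁻¹. My guess is softer than either measurement, since a peptide of roughly 1.5 kDa could plausibly tumble slowly enough to give 9 at 298 K.

Self-association would also slow tumbling. A hydrophilic sequence makes that less likely, but does my straight line exclude it? My lowest sample is five times the concentration I'm modelling. If association set in at, say, 20 µM, every point would lie above the transition, and the slope would describe the associated probe. With a monomer value of 6.5, the only trace would be an intercept 0.05 s⁻¹ below the buffer rate. I have no blank to show that, and R² would barely notice across a range of about 4 s⁻¹. Triplicates would just give me the same slope more precisely.

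So can I measure where I need the answer? At 10 µM, relaxivities of 9 and 6.5 add 0.090 and 0.065 s⁻¹ to a typical buffer rate of about 0.35 s⁻¹. With an assumed 1% precision on each T1, the subtraction carries an error near 0.006 s⁻¹, about a quarter of that gap, and replicates will improve it. That leaves out temperature drift, which shifts the background by roughly 0.01 s⁻¹ per kelvin, and wall losses, which could mimic a lower relaxivity.

I think 9 will more likely than not hold, but I'm confident this is the better use of the booking. I'll first measure replicate 10 µM samples, alternating them with matched buffer blanks at the same equilibrated temperature, and assay Gd in the solutions I actually measured. The rate difference divided by that concentration is the r1 I'll put in the model.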